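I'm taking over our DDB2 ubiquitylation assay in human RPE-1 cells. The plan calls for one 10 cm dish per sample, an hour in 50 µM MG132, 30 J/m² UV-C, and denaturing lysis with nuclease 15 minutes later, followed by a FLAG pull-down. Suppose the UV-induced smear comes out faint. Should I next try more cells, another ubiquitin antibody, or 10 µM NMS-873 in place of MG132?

The order of events catches my eye: a clearance route closes an hour before the reaction I care about begins. When clearance also frees a component for reuse, closing it strands that component on whatever was already being processed. A reaction that starts afterwards may go short, however well its products are protected.

For me, that would mean ubiquitin stuck on everyday substrates before DDB2 ever meets a lesion. A faint smear could be a real loss of modification caused by my own treatment, and I could waste weeks improving detection.

Switching to NMS-873 offers no escape. Inhibiting p97 beforehand can suppress the UV response just as inhibiting the proteasome can, probably because both deplete free ubiquitin. Seeing more DDB2 on chromatin wouldn't reassure me, since it can gather there with less ubiquitin attached. Findings vary between labs, so I need to see what our cells do.

My next run will put vehicle beside both pretreatments, each with and without UV, keeping the 15-minute harvest. I'll calculate ubiquitin per recovered DDB2, relative to unirradiated vehicle. I'll also blot for modified XPC, a second UV-induced substrate, and for free ubiquitin, because a fall in both would support a general shortage. If vehicle gives the best induction, I'll drop the inhibitors and locate the peak with a short time course.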